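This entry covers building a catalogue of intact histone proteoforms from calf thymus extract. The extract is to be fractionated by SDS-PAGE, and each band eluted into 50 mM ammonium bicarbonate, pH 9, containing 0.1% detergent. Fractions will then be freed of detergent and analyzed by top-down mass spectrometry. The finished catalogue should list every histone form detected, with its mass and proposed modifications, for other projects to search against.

The catalogue depends on the cleanup. Acetone precipitation of calf histones dissolved in this buffer leaves H1 undetectable, favors H4 and produces satellites at +98 Da. You could omit a whole family and list artifacts as proteoforms. Support for this is limited and qualitative, and whether real gel eluates behave alike is unknown. Trichloroacetic acid (TCA) retains H1 and does work on eluates.

1. Reserve some of each fraction, so that you can trace losses. Allow for recovering about half or more of the protein through extraction and precipitation.
2. Add 33 µL of 100% (w/v) TCA dropwise per 100 µL of eluate, giving about 25%. It performs similarly with SDS and dodecyl maltoside. Do not substitute chloroform/methanol/water or spin gel filtration, which lose much of some histones.
3. Leave the tube on ice for 30 minutes to precipitate the protein, then collect it at 10,000 g for 10 minutes at 4°C.
4. Rinse twice with 500 µL of ice-cold acetone to remove residual acid, spinning at 16,000 g for 5 minutes at 4°C each time. Air-dry the pellet.
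5. Confirm that the pellet redissolves, that H1 appears in fractions that contained it, and that +98 Da satellites are absent. These are the signs of a working cleanup.
6. Record identities without inferring the extract's histone ratios, because TCA recovery favors H1.
7. If you would prefer acetone precipitation, first divide one H1-containing eluate between the two methods. Run the input, pellets and supernatants on a gel to locate the protein, and take intact spectra of both redissolved pellets.

If both halves lose H1 or show satellites, examine shared reagents and handling, including the acetone rinse. If neither does, acetone is acceptable. If only the acetone half does, or you omit step 7, build the catalogue from TCA pellets.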